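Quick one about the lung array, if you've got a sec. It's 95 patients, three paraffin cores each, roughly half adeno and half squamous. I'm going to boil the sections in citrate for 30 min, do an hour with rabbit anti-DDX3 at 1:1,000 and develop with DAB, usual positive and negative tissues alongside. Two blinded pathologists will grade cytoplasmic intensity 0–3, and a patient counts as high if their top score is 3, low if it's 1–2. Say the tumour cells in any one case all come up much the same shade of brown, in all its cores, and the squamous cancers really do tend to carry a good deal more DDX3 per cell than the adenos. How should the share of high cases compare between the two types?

You'd expect more high cases among the squamous cancers, since more DDX3 per cell gives darker cytoplasm and more scores of 3. What could undo that is patchy staining, because taking the top intensity without the percentage of cells stained would let one dark focus make a mostly pale tumour count as high. But your tumour cells are much the same shade across all of a patient's cores, so the top score represents the whole case, and adding a percentage would barely change the ranking. The obvious reading holds, and the squamous group should have the larger share of high cases, with the exact gap depending on where the 2-to-3 boundary falls.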